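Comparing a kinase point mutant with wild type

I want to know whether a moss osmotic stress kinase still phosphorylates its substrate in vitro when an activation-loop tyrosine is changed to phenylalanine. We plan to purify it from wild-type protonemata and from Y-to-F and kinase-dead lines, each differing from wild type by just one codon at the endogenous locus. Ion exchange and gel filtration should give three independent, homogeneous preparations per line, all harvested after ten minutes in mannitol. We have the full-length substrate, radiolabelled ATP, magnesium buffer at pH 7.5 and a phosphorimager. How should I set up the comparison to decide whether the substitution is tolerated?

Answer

A labelled substrate band only tells you that something in the tube transferred phosphate. Mannitol will activate several moss kinases, and a trace of one could survive both columns in a preparation that looks homogeneous. Your kinase-dead line covers this, since it has the same background, treatment and purification, and should carry much the same passengers. Activity well above that baseline can reasonably be assigned to your enzyme.

Autophosphorylation would also incorporate label, which would matter if you were counting total protein on filters. With SDS-PAGE and a phosphorimager you can measure the substrate band itself, and the ordinary lane without substrate reveals anything migrating underneath it. Wild-type enzyme contributing to the mutant signal is no real concern either, because you changed the endogenous gene and protonemata are haploid.

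A weak signal could mean either poorer catalysis or poorer activation during the ten minutes in mannitol. That distinction would matter for a claim about the tyrosine's mechanism, but either outcome means that the substitution yields less active kinase from stressed tissue. Lower expression drops out when you match enzyme amounts, and three independent preparations will expose an unlucky purification.

So I would go ahead with the comparison your materials already allow. Assay all nine preparations side by side at equal kinase concentration, with substrate in excess and one labelled ATP mix in your magnesium buffer. Around 100 micromolar ATP at 25 °C, sampled at 2, 5, 10 and 20 minutes, is a sensible starting point. Stop in SDS sample buffer, include the usual enzyme-only and substrate-only lanes, and fit the linear part of each time course from an unsaturated exposure.

Subtract the kinase-dead rate and report Y-to-F as a fraction of wild type with its confidence interval, treating preparations as the replicates. A rate clearly above kinase-dead means it still phosphorylates the substrate, and one close to wild type means the change is tolerated under these conditions. I am confident this design will answer your question.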